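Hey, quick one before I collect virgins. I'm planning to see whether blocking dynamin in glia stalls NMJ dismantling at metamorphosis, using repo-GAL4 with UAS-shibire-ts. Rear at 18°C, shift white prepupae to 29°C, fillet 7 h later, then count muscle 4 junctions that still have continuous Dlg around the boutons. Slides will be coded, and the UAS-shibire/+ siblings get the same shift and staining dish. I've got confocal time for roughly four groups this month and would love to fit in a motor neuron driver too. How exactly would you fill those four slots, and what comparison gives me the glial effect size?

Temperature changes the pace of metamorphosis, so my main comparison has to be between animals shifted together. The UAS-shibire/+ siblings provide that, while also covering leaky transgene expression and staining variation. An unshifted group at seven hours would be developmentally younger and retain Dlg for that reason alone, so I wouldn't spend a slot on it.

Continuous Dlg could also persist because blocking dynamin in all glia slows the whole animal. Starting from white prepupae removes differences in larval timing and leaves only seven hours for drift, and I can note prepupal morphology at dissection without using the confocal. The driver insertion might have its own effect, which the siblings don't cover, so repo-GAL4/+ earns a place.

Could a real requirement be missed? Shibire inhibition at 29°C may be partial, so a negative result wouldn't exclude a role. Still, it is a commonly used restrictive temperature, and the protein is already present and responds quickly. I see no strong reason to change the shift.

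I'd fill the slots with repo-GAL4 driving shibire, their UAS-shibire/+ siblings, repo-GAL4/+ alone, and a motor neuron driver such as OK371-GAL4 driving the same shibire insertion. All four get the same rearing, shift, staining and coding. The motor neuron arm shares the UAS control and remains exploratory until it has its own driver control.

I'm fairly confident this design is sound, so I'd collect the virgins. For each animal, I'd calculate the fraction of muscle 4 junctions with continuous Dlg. Which control should I subtract? The siblings lack the driver, so subtracting them would count anything repo-GAL4 does by itself as a dynamin effect. Experimental evidence, though limited, suggests how large that can be: the driver alone can leave half or more of junctions with continuous Dlg at seven hours, while UAS-only animals look nearly normal.

Your effect size is therefore the mean in repo-GAL4 with shibire minus the mean in identically shifted repo-GAL4/+, with a confidence interval using animals as replicates. Subtract the siblings only if they turn out to be the higher control.

If the driver alone is near zero, the concern disappears and both comparisons agree. If it matches the experimental group, you have no evidence of a shibire effect, however normal the siblings look. If it is high but clearly exceeded, only the excess counts. More pupae can't restore the room that a high baseline takes away, so in that case I'd backcross or try Gliotactin-GAL4, again measuring the driver alone.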